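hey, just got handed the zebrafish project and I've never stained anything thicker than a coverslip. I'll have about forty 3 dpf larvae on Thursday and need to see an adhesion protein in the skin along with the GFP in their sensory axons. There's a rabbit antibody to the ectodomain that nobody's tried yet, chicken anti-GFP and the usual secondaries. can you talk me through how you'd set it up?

I'd stain them whole in tubes and use Thursday to find conditions for the rabbit antibody. Anesthetize in tricaine, pick the GFP-positive larvae, and fix in 4% PFA for two hours at room temperature. Wash three times for ten minutes in PBS with 0.5% Triton X-100, which is your wash buffer throughout.

Split them into two groups. Leave one with Triton alone, which may be enough for skin. Rinse the other in water, give it seven minutes in acetone at -20°C, then rinse and return to buffer. Skip proteinase K, which damages skin and can destroy your ectodomain. Divide each group into three tubes for rabbit antibody at 1:100, at 1:500 and omitted, giving six or seven larvae per tube.

Block for two hours in wash buffer with 5% goat serum, 1% BSA and 1% DMSO. Add primaries in 200 µL of block, with chicken anti-GFP at 1:500 in every tube, and rock overnight at 4°C. On Friday, wash six times for 20 minutes, then add anti-chicken 488 and anti-rabbit 647 at 1:500, plus DAPI, overnight at 4°C in the dark. The weekend is fine too. Wash the same way afterward, pipetting waste into a dish so you can rescue stray larvae.

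Step through 25%, 50% and 75% glycerol and mount them on their sides under a #1.5 coverslip with tape spacers. Image the trunk or fin fold, where you can avoid pigment, using a confocal at 40x with 0.5 to 1 µm steps.

You're probably looking for a honeycomb of cell outlines that's absent without the rabbit primary. If the axons look good but the skin is blank, try antigen retrieval next time before permeabilizing, using 150 mM Tris at pH 9 for 15 minutes at 70°C. If both are weak, suspect penetration and give the primaries two days.

If only the skin stays blank, fixation may be hiding the epitope there, even if the rabbit antibody stains other tissues. Try it on freshly cut, unfixed tails from euthanized larvae, at 1:100 in detergent-free saline for 15 minutes at room temperature, then rinse three times, fix and continue. This may not work in fish skin, so run fixed-first and no-primary tails alongside, and compare Tween-20 with Triton after fixing.

Even a convincing pattern eventually needs checking in a mutant or knockdown.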